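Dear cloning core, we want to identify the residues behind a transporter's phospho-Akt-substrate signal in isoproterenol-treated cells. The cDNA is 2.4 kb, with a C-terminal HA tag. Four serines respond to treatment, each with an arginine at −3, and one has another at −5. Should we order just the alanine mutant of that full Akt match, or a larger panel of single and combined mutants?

The smaller order dismisses three candidates on one criterion before any is tested. When some true cases lack the required property, they all vanish from consideration together. Drug-site mapping has this trouble: accepting only sites where excess drug blocks a light-activated analogue can lose a real pocket, possibly because the analogue binds more tightly.

Your criterion is the distant arginine. Relying on it would predict too much signal loss, and a surviving band might persuade you that you had mutated an irrelevant serine.

These antibodies can recognise PKA-type sites lacking the −5 arginine, so one complete match may accompany several detected sites. Order the panel, with four singles, the quadruple and intermediate combinations as needed. Expect the singles to keep a band, perhaps weakened. Run each beside wild type with and without isoproterenol, dividing phospho-signal by HA signal. Once a combination removes induction, restore its serines individually to learn which the antibody sees.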